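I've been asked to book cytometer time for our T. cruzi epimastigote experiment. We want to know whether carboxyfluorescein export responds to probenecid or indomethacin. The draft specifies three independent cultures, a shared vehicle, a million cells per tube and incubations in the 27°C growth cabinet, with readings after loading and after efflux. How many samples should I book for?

Before counting tubes, I need to think about the effect we're replicating, because its size depends on a setting adopted from routine culture. If a process idles under that setting, blocking it produces a tiny contrast, and repetition won't enlarge it.

At 27°C these drugs move only a small minority of epimastigotes into the dye-retaining gate. Eighteen samples would cover the draft, but could leave us calling two working inhibitors ineffective.

The temperature that grows these cells well isn't the one that best exposes their transport. At 37°C I can hope for roughly half to shift, probably because the controls empty faster. I'll make that the detection arm and retain 27°C in parallel, each with vehicle, 7.5 mM probenecid and 600 µM indomethacin. Three treatments, two temperatures, two readings and three cultures make 36 samples. I'll book for those, plus nine viability checks for the warm arm.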